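A vaccine developer would naturally assume that an antigen carrying a self-assembling peptide must form measurable particles to work better. But some that appear unassembled raise strong antibody responses, possibly through loose association in the body. Making the expected appearance a prerequisite eliminates real performers before their performance is tested.

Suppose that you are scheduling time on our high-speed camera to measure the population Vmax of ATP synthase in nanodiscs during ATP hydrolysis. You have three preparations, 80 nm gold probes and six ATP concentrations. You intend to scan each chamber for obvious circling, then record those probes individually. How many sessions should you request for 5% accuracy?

Visible circling is your equivalent of the particle test, and the probes you scroll past may include working motors. With isolated F1, they can include most of them, and the conspicuous ones can yield a Vmax roughly 20% low despite an unremarkable Km and fit. If that carries over to nanodiscs, extra sessions will only narrow the error bars around a low value.

Book one pilot session and record whole fields, with and without ATP. For every probe, compute the power spectrum of x + iy, and accept those with a forward-minus-reverse signal that almost no ATP-free probe matches. Use that signal's peak frequency as the speed, because following angles undercounts noisy rotations. Check whether the obvious circlers are slower than the rest, then calculate your booking from the yield and scatter of all accepted rotors, allowing time for each preparation.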